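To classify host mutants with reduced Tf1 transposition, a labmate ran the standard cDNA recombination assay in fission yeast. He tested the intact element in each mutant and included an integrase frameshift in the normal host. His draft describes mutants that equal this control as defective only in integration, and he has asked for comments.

That description does not follow, because the control has lost a protein his mutants still encode. Even inactive integrase stimulates recombination, sustaining roughly two-thirds of the normal level, against less than half without it. Equaling the frameshift leaves about a third of the expected recombination unexplained.

He should rerun the assay with several stable, integration-dead active-site mutants, average their wild-type-normalized frequencies, and set his threshold just beneath that mean, allowing for experimental variation. Host mutants below it need investigating for defects before integration or in recombination itself.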